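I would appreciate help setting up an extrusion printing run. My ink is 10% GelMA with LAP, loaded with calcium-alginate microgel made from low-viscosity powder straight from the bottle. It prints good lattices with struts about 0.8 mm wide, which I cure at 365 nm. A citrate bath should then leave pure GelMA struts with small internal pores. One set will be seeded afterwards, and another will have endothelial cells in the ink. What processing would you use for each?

The biggest improvement comes before printing, by cutting the alginate to around 16 kDa. Your lattice is open, but each microgel is enclosed in a cured strut. Citrate will liquefy it, yet bottle-grade chains of perhaps 170 kDa can stay inside for days, probably restrained by the GelMA mesh.

Heat the alginate at 20 mg/mL in water, covered and stirred, for three days at 80 °C. Follow with 3.5 kDa dialysis and freeze-drying, then remake the microgel and confirm that the ink still prints.

Bathe the cell-free lattices in 55 mM sodium citrate in PBS for two days at 37 °C, and rinse well. Stop the cell-laden set at 20 minutes and describe it as containing residual alginate. Doubling that time or strengthening the bath harms endothelial cells.

Other groups have had uneven success, and there is no established size threshold, so test your own geometry. Print acellular lattices with fluorescein-tagged alginate, both shortened and original, and compare strut cores before and after the bath. Look especially at the thick junctions, and leach longer if they stay bright.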